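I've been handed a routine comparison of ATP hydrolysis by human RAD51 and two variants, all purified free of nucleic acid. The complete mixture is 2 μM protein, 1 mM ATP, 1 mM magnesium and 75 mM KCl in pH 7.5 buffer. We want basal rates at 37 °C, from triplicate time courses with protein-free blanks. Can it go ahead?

Ranking samples under one standard condition makes me ask whether some stimulus has been pushed past its useful range. Bacteria given too much ultraviolet light can seem unable to mutate, probably because so few survive.

For RAD51, the stimulus to watch is ssDNA. Above roughly three nucleotides per protomer, wild-type activity falls away and can match that of a defective variant. This needs DNA in the tube, however, and neither the mixture nor the protein stocks supply any. Basal rates are what we want, so there is no DNA optimum to overshoot. I'll run the triplicates as specified, subtract the blanks and report DNA-independent turnover per protomer.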